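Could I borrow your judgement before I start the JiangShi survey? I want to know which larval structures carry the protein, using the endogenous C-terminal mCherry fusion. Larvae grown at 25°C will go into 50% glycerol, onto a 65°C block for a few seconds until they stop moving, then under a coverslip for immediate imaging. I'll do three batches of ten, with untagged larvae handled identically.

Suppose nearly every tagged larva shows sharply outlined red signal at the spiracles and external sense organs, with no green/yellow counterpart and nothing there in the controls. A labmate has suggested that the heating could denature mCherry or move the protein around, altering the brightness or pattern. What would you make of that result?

Let me think about what the heat would have to do. mCherry is a compact, stable beta barrel, and substantial loss of fluorescence generally takes higher temperatures or much longer exposure than a few seconds at 65°C. Your larvae may not even reach the block's temperature, since the glass and glycerol have to warm first and you remove them as soon as they stop moving. If some protein did unfold, it would go dark. That could cost you a little sensitivity, but it wouldn't create red structures.

Could the protein move? A freely diffusing protein might travel roughly tens of micrometres in a few seconds, and one bound to cuticle or matrix would hardly move at all. Leakage from damaged cells would tend to blur the pattern. To manufacture your result, heating would have to gather protein from elsewhere and deposit it neatly on the same organs in nearly every larva, in the short time before imaging. I can't see a plausible way for that to happen.

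Heat-induced autofluorescence is covered by your untagged larvae, which get the same treatment and show nothing at those sites. The missing green/yellow counterpart agrees with that, since cuticle autofluorescence is usually broad. And because the fusion is expressed from its own locus, the pattern isn't being driven by an artificial promoter.

So I would keep the brief heating step, use the same imaging settings for both strains, and record how many larvae in each batch show each structure. I would take your result as good evidence that JiangShi is located at the larval spiracles and external sense organs.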